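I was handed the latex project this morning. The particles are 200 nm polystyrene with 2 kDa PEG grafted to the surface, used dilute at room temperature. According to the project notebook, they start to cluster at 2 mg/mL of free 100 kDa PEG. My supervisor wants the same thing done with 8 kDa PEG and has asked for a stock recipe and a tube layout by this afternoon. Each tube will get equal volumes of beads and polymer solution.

My instinct is to scale by overlap concentration, which gives roughly 15 mg/mL, and stop the series at 30. That would probably leave every tube dispersed, because the estimate is about sixfold low. Hard-sphere scaling, at 3 mg/mL, is worse. On beads like these, short PEG needs around 40–50 times the long-chain dose, so I should expect 80–100 mg/mL. Small coils may penetrate the graft, although that explanation is untested. The ratio already applies to mass concentration, so I won't convert it again.

Equal-volume mixing means a 200 mg/mL stock would barely reach onset. I'll make 300 mg/mL and dilute it to give final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL, all at our working bead concentration and near 20 °C.

I'll watch for quick separation and sediment, since distinctive cluster shapes are unlikely, and then dilute a positive tube to confirm that it redisperses. The factor has thin support from one particle type, so I'll narrow in on the first positive dose, or go higher if everything stays suspended.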